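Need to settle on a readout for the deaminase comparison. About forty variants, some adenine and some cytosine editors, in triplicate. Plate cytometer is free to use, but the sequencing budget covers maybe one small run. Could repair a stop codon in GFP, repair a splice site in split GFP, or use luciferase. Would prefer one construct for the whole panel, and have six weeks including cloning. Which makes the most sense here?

I'd use splice repair on the cytometer, since cytosine editors can't repair stops and luciferase adds reagent costs. Change the donor GT to AC, keeping consensus flanks (G before, AAGT after). With those flanks, single changes generally stay fluorescent, so AC is dark until an ABE makes GC or a CBE makes AT. One construct and guide serve both.

Put both bases near protospacer position 6, and include far-red transfection, nontargeting guide, nickase-only and pre-repaired GC and AT controls. Read 96-well triplicates at 72 hours, at two editor doses so the best variants don't saturate. Normalize percent green to the matching pre-repaired control, report intensity too, and rank within each class.

Allow two weeks for cloning and one for a pilot confirming the off and on states in your cells. If it fails, use stop repair for ABEs and BFP-to-GFP conversion for CBEs. Save the sequencing for your best variants at endogenous sites, plus a few reporter samples, since exonic bystanders can kill fluorescence.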